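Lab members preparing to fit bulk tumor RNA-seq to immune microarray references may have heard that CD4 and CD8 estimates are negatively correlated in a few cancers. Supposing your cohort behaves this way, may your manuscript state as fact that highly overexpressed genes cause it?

Standard practice trims the references' top genes, which overlooks genes extreme only in tumors. Those are the probable cause, so write "likely."

1. Compute Pearson's r within each cancer type, because few are affected.
2. At -0.3 or below, remove every tumor's leading signature gene from all samples and references, because squaring lets extremes dominate.
3. Refit and repeat until r exceeds -0.3, since other extremes may remain.
4. Report the genes and both correlations without claiming validation, because you selected the endpoint and improved accuracy has not been demonstrated.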